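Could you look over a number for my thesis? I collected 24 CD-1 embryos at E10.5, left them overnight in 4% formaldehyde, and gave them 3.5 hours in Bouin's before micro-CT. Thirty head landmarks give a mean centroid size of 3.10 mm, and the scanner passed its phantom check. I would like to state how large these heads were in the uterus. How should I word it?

Write: "Centroid size measured 3.10 mm after fixation, corresponding to roughly 4.2 mm fresh, assuming a retained fraction of 0.735."

The calculation is 3.10 ÷ 0.735. Expect your preparation to cost a little more than a quarter of linear size, well above the 10–20% people tend to allow. Your phantom only confirms that you measured the shrunken tissue accurately. Centroid size is linear already, so leave out any cube root, and mention that you are assuming similar contraction in all directions.

Treat that divisor as provisional, because support is limited and findings vary between laboratories. With your next litter, photograph the embryos submerged in a consistent pose at dissection, after fixation and after scanning. Landmark them identically, divide the final mean centroid size by the fresh mean, and substitute that fraction.

If shape enters the thesis, test it separately. Formaldehyde–glutaraldehyde mixtures would cut your size loss to around 2–8%, but even a head of nearly full size can distort during a scan in air.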